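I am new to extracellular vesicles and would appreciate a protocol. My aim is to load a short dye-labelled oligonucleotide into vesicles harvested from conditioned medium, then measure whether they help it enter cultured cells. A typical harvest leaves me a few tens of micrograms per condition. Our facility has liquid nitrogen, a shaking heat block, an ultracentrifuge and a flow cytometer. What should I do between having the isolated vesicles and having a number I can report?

The most important choice is to leave the ultracentrifuge alone once the vesicles are loaded. Spinning out excess oligo seems sensible, but at your scale a single pelleting can take away practically all the vesicle-bound fluorescence. Unless you have demonstrated good recovery, let a control handle the excess.

1. Put 15–50 µg of vesicles and 1 nmol of oligo into 20 µL of DMEM or Opti-MEM. The small volume keeps the oligo at 50 µM, which favours loading, and either liquid can go straight onto cells.
2. Snap-freeze in liquid nitrogen, keep at −80 °C for 10 minutes, thaw at 25 °C, and shake at 700 rpm for 10 minutes. Complete three cycles.
3. Empty the tube into a well of about 100,000 cells, for a total of 250 µL in medium with vesicle-depleted serum.
4. Prepare a partner well with the same buffer and all 1 nmol of oligo, omitting only the vesicles. Both are then at 4 µM. Matching just the loaded amount would understate the background, as most oligo probably never associates with vesicles.
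5. Include untreated cells and a lipofection control.
6. After 4 hours, rinse the cells and acquire them on the cytometer.
7. Report vesicle-dependent signal = fluorescence with loaded vesicles − fluorescence with free oligo, together with the percentage of positive cells.

The effect may be modest, in which case you should vary the vesicle dose. A positive value does not by itself show encapsulation or access to the cytosol.

Confirm loading with a second prep bound to 4 µm aldehyde/sulfate latex beads, which wash at low speed and should stay dark with oligo alone. The recovery warning has only one laboratory behind it, so use these beads before and after any cleanup you consider. You will need purification, with more material and checked recovery, if free oligo enters your cells easily or you must know the loaded dose.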